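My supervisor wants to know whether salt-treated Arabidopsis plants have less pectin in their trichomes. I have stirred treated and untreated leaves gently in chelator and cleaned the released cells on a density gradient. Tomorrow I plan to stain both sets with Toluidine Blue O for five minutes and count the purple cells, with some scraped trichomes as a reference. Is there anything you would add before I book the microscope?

Allow at least an hour for staining. At five minutes, most stirred trichomes will be pale despite containing pectin, and the gradient does not change that. Roughly handled cells color sooner, probably through wall damage, so a darker scraped reference would not show better pectin retention.

1. Wash each sample into phosphate-buffered saline. With a cut tip, combine 20 µL with 20 µL of 0.02% (w/v) aqueous dye, and incubate in the dark.
2. First examine pilot aliquots after 5, 30, 60 and 120 minutes, because an hour works but is not an established minimum. Adopt one time at which neither group is still gaining positives. Otherwise, a salt effect on permeability could pass for one on pectin.
3. Rinse if necessary, mount in buffer, and record pinkish purple, faint and clear cells under bright field.
4. Check the dye on bead-vortexed trichomes, which should mostly color in five minutes, and stain both groups with Ruthenium Red too.

Suspect depletion only if both Ruthenium Red and the long incubation give weak color. You will need chemical analysis to confirm it or to detect a partial decrease.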